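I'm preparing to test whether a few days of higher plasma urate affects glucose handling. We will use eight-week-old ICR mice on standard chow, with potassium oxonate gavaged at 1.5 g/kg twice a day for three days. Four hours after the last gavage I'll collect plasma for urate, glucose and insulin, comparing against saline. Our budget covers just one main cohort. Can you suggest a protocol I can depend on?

Change the induction before spending that cohort. In ICR mice on chow, your schedule does not produce a detectable plasma urate increase at four hours. I would plan to add inosine and proceed like this.

First, run a small pilot with saline, oxonate alone and the mixture below. Dose for three days, keep feeding and sample handling alike, and measure urate near one, two, four and eight hours after the last gavage. This establishes the size and timing of any increase, though not its cause.

Second, prepare the mixture fresh each time in saline, so that 5 mL/kg delivers 1.5 g/kg inosine and 1.5 g/kg oxonate. Give it twice daily.

Third, divide the main cohort among the mixture, saline, oxonate as the background control, and inosine to reveal any effects of its own on glucose or insulin.

Fourth, collect at four hours. Put the urate aliquot of plasma straight into ice-cold 5% perchloric acid and assay it within 24 hours. That is serviceable handling, with no demonstrated advantage over other methods. Keep separate plasma for insulin and glucose.

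Fifth, interpret the exposure modestly. Expect about 120 µM, equivalent to the very low end of normal in humans. Tissue urate doesn't go up, so measure it in any organ you want to make claims about.

Is this sure to work? No. The mixture does raise plasma urate in these mice under these conditions, but results vary from lab to lab, and the increase may be too small for your question. That is why you pilot it. Nor is it the only route. Oral oxonate at 250 mg/kg daily for seven days raises serum urate in male Kunming mice fasted before sampling, though the accompanying kidney injury would complicate your readouts.

Let the pilot choose. Keep oxonate alone if it delivers enough, and pilot another regimen if neither treatment does. Otherwise, commit the cohort to the mixture.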